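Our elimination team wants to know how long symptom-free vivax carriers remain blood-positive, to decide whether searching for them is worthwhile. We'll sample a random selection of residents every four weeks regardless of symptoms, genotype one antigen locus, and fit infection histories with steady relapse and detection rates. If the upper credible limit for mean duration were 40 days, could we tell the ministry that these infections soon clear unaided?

One would ordinarily fear that such a cohort overrepresents sick people, but random enrolment and sampling regardless of symptoms answer that.

What concerns me is that you need a maximum from a measurement in which "still there" and "back again" look alike. A model must apportion the observations between those two, and its interval expresses uncertainty only within its own assumptions. If it apportions them lopsidedly, the entire interval can miss.

For you, "back again" is a relapse with the same antigen allele. Relapse models of this sort are known to choose it too readily, so that someone carrying parasites for a whole season is recorded as clearing them several times. Both the length of infection and the time to relapse shrink. The ministry could then abandon case finding on the strength of clearances that never took place.

You couldn't offer 40 days as a maximum. The estimate is best taken as a probable lower bound on the mean time that an infection is detectable by genotyping, and the truth could be considerably greater.

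Before briefing anyone, decide what duration would make searching worthwhile. Create synthetic cohorts on your four-week schedule with that duration and others, say 40, 80, 120 and 160 days, under a range of distribution shapes, detectabilities and relapse rates. Run each through the same model and priors. If a duration long enough to justify searching can also yield an estimate like yours, tell the ministry that prolonged carriage has not been excluded.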